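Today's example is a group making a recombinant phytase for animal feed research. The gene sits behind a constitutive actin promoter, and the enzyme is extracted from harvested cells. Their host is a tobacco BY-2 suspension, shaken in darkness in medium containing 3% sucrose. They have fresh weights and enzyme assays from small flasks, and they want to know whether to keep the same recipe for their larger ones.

Should that sucrose worry us? It would if this were Physcomitrella growing in the light and expressing from actin5. There, 1% sugar can remove most of the product over two to three weeks, so we leave it out and let photosynthesis feed the moss. But look at the host. BY-2 cells do not photosynthesise, and sucrose supplies their carbon and energy. Take it away and they starve. The group should keep its 3% sucrose, follow biomass and enzyme in the larger flasks as usual, and harvest when total yield peaks.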